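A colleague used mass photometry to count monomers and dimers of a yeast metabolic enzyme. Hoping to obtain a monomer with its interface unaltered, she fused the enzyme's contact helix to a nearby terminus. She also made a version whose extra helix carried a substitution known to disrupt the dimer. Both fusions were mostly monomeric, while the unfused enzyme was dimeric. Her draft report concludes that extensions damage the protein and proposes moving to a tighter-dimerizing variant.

The report's conclusion does not follow, because both helices could be occupying the interface as designed. The substitution was characterized with both subunits mutated. Here, one altered helix meets a normal surface at a local concentration that may be millimolar. Even a hundredfold loss of affinity can leave most sites covered. Switching variants may not help, as a surface that holds its partner better may also hold the helix better.

She should scramble the added segment, retaining its composition and linker and making sure the contact residues no longer line up on one face. She should then measure unfused, native-tail and scrambled-tail proteins at the same concentration in the same buffer. If the scramble has the unfused dimer fraction, the native tail's effect is specific, and residual binding probably explains the point mutant. If the scramble also suppresses dimers, another scramble and the bare linker will help separate accidental binding from fusion damage.

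Experience with this control is narrow and comes from activity assays. She should repeat the comparison for any new variant.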